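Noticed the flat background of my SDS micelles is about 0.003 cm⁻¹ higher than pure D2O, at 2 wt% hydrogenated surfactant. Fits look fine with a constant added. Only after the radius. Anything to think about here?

No, that's expected. The hydrogen in the surfactant scatters incoherently, and 2 wt% SDS contains about as much hydrogen as 1.5 to 2% H2O would add. That gives an extra flat background of several thousandths up to roughly 0.01 cm⁻¹, depending on wavelength and cell thickness, so yours is an unremarkable size. Fitting a constant is the standard treatment, and it will have little effect on the radius provided your data reach high enough Q to define it.

What matters more for the radius is that SDS micelles are charged and interact strongly at this concentration. If your model doesn't already include a charged-sphere structure factor such as Hayter-Penfold, add one. In D2O you mainly see the hydrocarbon core, so expect about 17 to 20 Å for an equivalent sphere.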